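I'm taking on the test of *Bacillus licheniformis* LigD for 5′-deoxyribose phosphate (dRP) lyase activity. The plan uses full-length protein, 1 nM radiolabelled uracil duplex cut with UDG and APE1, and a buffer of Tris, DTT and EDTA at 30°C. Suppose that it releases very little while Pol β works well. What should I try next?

Before repurifying anything, I should ask how much of normal repair this mixture leaves out. Pared-down systems understate activity when the discarded surroundings help the participants fit together. Antibodies against the malaria coat protein look much weaker on coated beads than on live parasites, possibly because the native surface presents it better.

My equivalent of the bead is a dRP beside a one-nucleotide gap that nothing in the tube can fill. I could end up blaming the protein for the way I presented its substrate.

*B. subtilis* LigD gives detectable release only after filling, whereas Pol β doesn't care. So metal-independent chemistry is no reason to withhold metal and nucleotide. Whether my enzyme shares the requirement needs testing.

I'll remove the EDTA, add 0.6 mM MnCl₂, and compare no nucleotide with 10 µM templated dNTP or NTP, using 60 nM enzyme for 30 minutes. Alongside, I'll run a pre-filled nick with a dangling dRP. If the gap is the obstacle, both routes should restore release.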